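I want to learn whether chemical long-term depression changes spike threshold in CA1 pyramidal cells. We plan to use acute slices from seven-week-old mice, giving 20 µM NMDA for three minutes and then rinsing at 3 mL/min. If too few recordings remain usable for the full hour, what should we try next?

Look at how the treatment ends, since you rely on dilution to stop something that can reinforce itself. Dilution takes time, and a response that increases a cell's sensitivity may carry on with whatever drug remains.

Depolarization removes magnesium block from NMDA receptors, so residual NMDA probably keeps some cells conducting. In these slices, even your brief dose can depolarize neurons irreversibly. Simply patching more could leave you describing threshold only in the hardiest cells.

I would next stop the stimulus with an antagonist. Have 100 µM APV reach the chamber just as NMDA delivery finishes, and run it for five minutes. Make the bath solution with 1.3 mM magnesium and 1 mM ascorbate. Depression still develops, and resting potential should settle near baseline. Because threshold can rise during an hour's recording anyway, compare against time-matched cells that receive only the APV step.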